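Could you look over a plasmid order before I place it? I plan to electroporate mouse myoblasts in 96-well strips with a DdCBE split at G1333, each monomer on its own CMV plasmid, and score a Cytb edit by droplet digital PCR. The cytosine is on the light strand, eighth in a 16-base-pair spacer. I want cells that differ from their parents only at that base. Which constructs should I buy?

Put G1333-C on the heavy-strand TALE, join the monomers with T2A, and insert a 3′K19 hammerhead ribozyme before the polyadenylation signal. In 3T3 cells, that orientation edits better, I suspect because of how the enzyme faces the helix. Strong expression also scatters mitochondrial edits that your droplets would miss. These additions bring them to background, at two- to threefold lower target editing, which four weeks or more of stable expression usually restores. Electroporated myoblasts may differ, so order both orientations in standard and modified versions, and choose by whole mitochondrial sequencing of the final cultures.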